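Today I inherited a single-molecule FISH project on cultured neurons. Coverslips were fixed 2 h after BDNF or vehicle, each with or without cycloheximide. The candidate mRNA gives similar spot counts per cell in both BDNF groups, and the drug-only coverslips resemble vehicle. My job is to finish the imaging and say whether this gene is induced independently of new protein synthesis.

A quick "yes" could mistake recovery for independence. Spots count accumulated RNA, so an early shortfall might have vanished before fixation, despite the unremarkable drug-only control. I don't know whether neurons do this. I'll fix all four groups at 0.5, 1 and 2 h and, once induction is significant, calculate 1 − (combined − vehicle)/(BDNF − vehicle) from mean counts. I'll say immediate early only if that stays below 0.2 from onset. An early value of 0.2–0.8 means probable second phase, however alike the final images look.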